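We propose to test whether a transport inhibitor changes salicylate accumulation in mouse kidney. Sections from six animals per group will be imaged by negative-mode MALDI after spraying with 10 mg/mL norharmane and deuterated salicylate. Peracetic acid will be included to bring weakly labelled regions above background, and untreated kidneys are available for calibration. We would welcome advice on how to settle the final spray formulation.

Your sensitivity depends on a modifier whose amount is still undecided, and which is present while a solid forms. In such steps, output commonly rises and then declines as stronger treatment disturbs the structure being built. Motor-driven actin filaments offer an example: they form rings best at moderate density, while heavier loading probably traps them in straight streams.

For you, the adjustable input is peracetic acid and the structure is the matrix coating. An overdose would push low-salicylate regions below detection in both groups, concealing any effect of the inhibitor there. A broad dilution series might never reveal a better setting.

The useful range for this spray is narrow and lies near 5 mM. Expect little from 1 mM, and less signal at 10 mM than with no oxidant. Excess gives large, irregular crystals, which probably account for some of the loss.

Please add a triplicate pilot at 0, 2, 3.5, 5 and 7 mM, using equal dried droplets of 1 mM salicylate on untreated kidney. Judge it by intensity at m/z 137.02, because the ratio to your deuterated standard cancels shared enhancement. Inspect the coated tissue microscopically, and adopt a level that combines small, uniform crystals with a gain beyond replicate variation, favouring the lower of two equals.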